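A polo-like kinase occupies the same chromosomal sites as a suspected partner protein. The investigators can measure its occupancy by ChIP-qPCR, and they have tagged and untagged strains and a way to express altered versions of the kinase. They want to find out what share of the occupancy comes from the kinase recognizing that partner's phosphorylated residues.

A mutant's ChIP signal contains background, recruitment by other routes, and whatever docking the mutation has spared. Call the background B, the other routes R, normal docking D and the spared fraction s. In ChIP/input units, untagged = B, wild type = B + R + D, and mutant = B + R + sD. Therefore:

f = (mutant − untagged)/(wild type − untagged) = (R + sD)/(R + D).

The loss, 1 − f, equals docking's share only when s is zero, so allele choice matters most.

Mutating the polo-box's phosphate pincer need not achieve that. At yeast cohesin sites, where R is tiny, Cdc5 H641A/K643M keeps half or more of the signal, and spared docking masquerades as another pathway. Bring s near zero by altering the peptide-binding cleft, using W517F/V518A/L530A or W517F/H641A/K643M. Maintain the cells with a wild-type copy and repress it before measuring.

The algebra assumes equal protein levels, so check them. Because cleft substitutions could disturb folding, also mutate the partner's candidate priming residues to alanine, verifying that it still binds chromosomes. The evidence covers one kinase and partner. For others, compare both allele types in cells.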